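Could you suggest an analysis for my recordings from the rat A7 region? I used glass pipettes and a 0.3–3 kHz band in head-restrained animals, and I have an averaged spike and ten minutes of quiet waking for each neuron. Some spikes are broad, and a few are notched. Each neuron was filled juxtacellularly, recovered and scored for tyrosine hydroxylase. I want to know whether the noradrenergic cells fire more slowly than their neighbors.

A hasty sort by width or notch would misplace cells, because noradrenergic spikes can be unnotched and no wider than others. When identity must be inferred from waveform, you would divide onset-to-trough time by onset-to-zero-crossing time and shortlist values above about 1.7.

Your neurons, however, were individually filled and stained, so their identity does not depend on spike shape. Group them by tyrosine hydroxylase staining as usual. Divide each cell's spike count by its recording time, then compare rates between groups, accounting for cells that share a rat.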